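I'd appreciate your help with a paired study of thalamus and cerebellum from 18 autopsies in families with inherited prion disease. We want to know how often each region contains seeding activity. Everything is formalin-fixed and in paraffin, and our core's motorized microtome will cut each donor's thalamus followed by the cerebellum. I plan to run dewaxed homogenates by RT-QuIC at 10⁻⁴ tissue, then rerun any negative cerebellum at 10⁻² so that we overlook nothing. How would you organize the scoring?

You could end up reporting cerebellar involvement that is absent. Thalamic prions may travel on the blade into the next sample, and your second pass uses a concentration at which dewaxed negatives react in some laboratories.

1. Have the core install a new blade before facing every block and again before sampling, even within one donor.
2. For each region, titrate known positives, including weak examples, against dozens of identically treated non-prion blocks over 10⁻² to 10⁻⁸. Resolve reacting controls by clean recutting first.
3. Lock one best-separating dilution per region and check it on independent blocks. Your 10⁻⁴, a 1:1,000 dilution of 10% homogenate, is a sensible start, but comes from frontal lobe work.
4. Count a region when at least two of four wells rise and their four-well average maximum exceeds the control mean plus five standard deviations.
5. Give single-well responses four additional wells and weigh all eight. Recut questionable blocks as well, because contamination can reproduce convincingly.
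6. List reactions found only at heavier loading as unconfirmed, pending another method such as immunohistochemistry.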